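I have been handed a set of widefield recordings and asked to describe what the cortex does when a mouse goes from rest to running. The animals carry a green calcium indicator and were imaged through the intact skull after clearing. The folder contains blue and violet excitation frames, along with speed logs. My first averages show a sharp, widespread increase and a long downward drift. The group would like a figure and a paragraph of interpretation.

Every photon I count has passed through tissue containing blood, and the amount of blood changes when an animal runs. With the skull in place, calcium-insensitive GFP can jump up and then drift down just as my averages do. The jump might come from overlying vessels narrowing, though that is unproven. The effect can be a few percent, which rivals calcium signals.

I would like to trust the violet frames, but 405 nm light penetrates and is absorbed differently. Even a perfectly level reference would not clear my result.

So my most important request is for GFP-only mice with the same skull preparation, expression pattern, optics and behavior, plus any drugs the originals received. For future cohorts I will also ask for glass in place of the dorsal skull. That should take away most of the false jump, but the drift will remain and still need controls.

I will send both groups through one script, including the correction, and compute (F − F0)/F0 against the resting baseline F0. Then I will line up onsets and compare regions at similar speeds.

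Next I will see whether corrected GFP stays level both early and late. Whatever remains is my estimate of the leftover artifact. If I tune the correction on GFP animals, I must reserve some for testing. The warning rests on a single laboratory's controls, so our correction may pass, in which case I can keep it.

After that I will take indicator minus GFP, bootstrapping animals first and onsets second. Unequal brightness and background make this rough, so I need a clear margin. I will lean on movement-matched comparisons between conditions or cell types, and seek somatic two-photon or electrical confirmation of anything important.

For now my paragraph will say: "Fluorescence increased at running onset and then decreased. Blood-related changes can cause this pattern despite 405 nm correction, so the neural contribution is unresolved." Some of it is probably real, but I cannot yet say how much.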